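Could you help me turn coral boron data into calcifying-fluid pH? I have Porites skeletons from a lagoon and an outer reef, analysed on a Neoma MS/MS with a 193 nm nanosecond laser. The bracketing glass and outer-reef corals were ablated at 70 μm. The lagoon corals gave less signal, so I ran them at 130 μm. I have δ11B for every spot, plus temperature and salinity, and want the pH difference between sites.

Each δ11B value comes from comparing coral with glass, assuming that the instrument biases both equally. On this setup, a sample beam wider than the glass beam tends to raise δ11B, although plasma loading and experience with older instruments suggest a fall. Your lagoon pH could therefore come out too high, so remeasure before converting.

1. Find a diameter that gives about 40 mV of 11B on 10^11 Ω amplifiers in your lowest-boron coral, trying 50–80 μm first.
2. Use it for both sites and the glass, within 10 μm, with identical fluence, repetition rate and mode. Keep it even if the coral ablates faster, because equal diameter matters more than equal mass.
3. Confirm that secondary carbonate standards give their accepted values within combined uncertainty.
4. To assess the old run, hold the glass at 70 μm and measure a homogeneous carbonate in triplicate at 50, 70 and 130 μm. Subtract the 70 μm mean from each of the others.

Evidence for the rise is limited and its size depends on the material, so calculate pH from the new measurements instead of correcting the old ones.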